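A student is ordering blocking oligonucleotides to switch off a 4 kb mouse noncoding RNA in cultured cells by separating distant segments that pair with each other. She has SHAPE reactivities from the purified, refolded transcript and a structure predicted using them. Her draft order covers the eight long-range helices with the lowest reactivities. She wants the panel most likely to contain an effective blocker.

**What could her panel miss?** It could miss transient or protein-dependent pairings. SHAPE reports the dominant refolded conformation, so the prediction penalizes strands that are open there.

**Would more sampling fix this?** It might not. Sampled structures carry the same penalties, and small parameter changes barely reduce them.

**What should she order?** She should also fold without SHAPE, then target shared helices and those unique to each fold, ranking by pairing probability within each group. Reactive strands or local partners should not demote candidates. Each pairing still needs confirmation by compensatory mutation.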